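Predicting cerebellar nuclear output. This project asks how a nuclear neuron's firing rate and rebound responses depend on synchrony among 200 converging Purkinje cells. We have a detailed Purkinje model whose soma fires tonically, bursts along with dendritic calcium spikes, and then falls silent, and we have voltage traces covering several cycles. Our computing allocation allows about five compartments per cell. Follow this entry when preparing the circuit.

A hastily built circuit could misjudge both rate and rebound, because collapsed Purkinje trees can be too short to fire tonically. The nuclear neuron would then lose its sustained inhibition.

1. Retain each soma and reduce its tree to three serial cylinders of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, summing over merged branches. This provides the speed.
2. Separate soma and chain with an active dendritic segment, provisionally 400 µm in length and 3 µm in diameter. It supplies the distance that extra membrane load cannot.
3. Compensate for lost membrane by multiplying dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by the original-to-reduced dendritic area ratio.
4. Above all, fit the segment's length at the circuit's axial resistivity until every phase matches the detailed cell, repeating step 3 each time. Extend it when the tonic phase is missing. When bursts are missing, it could be too long or too short.
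5. Compare synaptic responses in both versions before making 200 copies, because the segment has no anatomical counterpart and has had little validation.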